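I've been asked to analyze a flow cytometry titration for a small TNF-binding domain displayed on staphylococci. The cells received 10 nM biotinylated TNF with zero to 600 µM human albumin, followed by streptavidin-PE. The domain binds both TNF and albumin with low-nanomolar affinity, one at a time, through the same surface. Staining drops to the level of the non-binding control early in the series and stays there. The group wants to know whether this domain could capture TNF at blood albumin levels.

I should read this as ordinary competition, using the controls already on the plate. I'll subtract the non-binder's background, divide by display level, and plot each point as a fraction of the albumin-free value.

The case needing more care is a binder with little or no albumin affinity. Hundreds of micromolar albumin can push its staining upward without affecting the negatives, masking a partial loss. There I would run an unrelated TNF binder through all the concentrations to find the baseline.

This domain, however, holds albumin tightly on the surface it needs for TNF. By the time albumin is high enough to enhance staining, essentially no TNF is bound, so there is no signal to enhance.

I can check the decline against occupancy = T/[T + Kt(1 + A/Ka)], where T and A are free TNF and albumin, and Kt and Ka are the respective dissociation constants. At 600 µM, A/Ka is on the order of a hundred thousand, putting occupancy near zero. I'll report that physiological albumin blocks capture at this TNF concentration.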